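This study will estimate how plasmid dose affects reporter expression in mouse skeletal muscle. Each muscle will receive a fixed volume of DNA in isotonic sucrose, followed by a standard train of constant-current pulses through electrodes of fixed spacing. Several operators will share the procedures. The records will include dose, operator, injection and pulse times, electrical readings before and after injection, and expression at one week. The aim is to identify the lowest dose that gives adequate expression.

The pairing of a nonionic carrier with constant current makes the time between injection and pulsing part of the treatment. Sucrose raises the field only while it holds conductance down. In living mouse muscle, about 40% of the reduction disappears within a minute, and none remains at five minutes, even with a large bolus. Since one minute can roughly halve expression, a simple regression on dose could mistake differences in handling for differences in potency. We will therefore proceed as follows.

1. Baseline conductance will be measured with the treatment electrodes and settings, using G = I/V.
2. Before injection, the stimulator will be armed with capacity for approximately double the baseline voltage. Electrodes will be attached to the injection needle.
3. Operators will center the electrodes in the bolus and pulse immediately. This is the principal control, and the recorded interval must be equally short at every dose.
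4. Delivered current and measured voltage will give G_pulse. Relative field will be reported as G_baseline/G_pulse and treated as an approximation, because conductance includes the electrode interface.
5. Any ratio of one or less will be classed as showing no field gain and will prompt a review of timing, placement and leakage. Flags will be assigned before expression is examined.
6. Log expression will be modeled against dose, accounting for operator and animal. Results will be presented with and without delayed or flagged muscles.

Evidence for the recovery rate is limited, and it is weaker still for a late rise above baseline. A preliminary check will therefore assign separate muscles to intervals of zero, one and five minutes and measure both conductance and expression. Should immediate pulsing prove impractical, all operators will use the shortest common interval, with the current chosen from the conductance at that time. The selected dose will apply only to that timing.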